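Whenever you trim a sample, you risk trimming away part of the answer. Consider a crab organ that stores a molting hormone in a few small patches. Those patches are easily lost in dissection, especially at the molt, and the incomplete organ then looks as though it has secreted its supply.

Or consider brain scans, from which we delete frames spoiled by motion. Some people lose many more than others, and that can affect their estimated brain connectivity even when a check on average motion passes. There's no common mechanism, but in both we need an account of what was lost.

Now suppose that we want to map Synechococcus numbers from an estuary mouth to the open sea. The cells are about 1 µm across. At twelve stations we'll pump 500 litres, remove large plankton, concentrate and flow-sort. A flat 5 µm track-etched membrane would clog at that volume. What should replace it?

Removing large plankton is our trimming, and any cells taken with them are our missing patches or frames. A cartridge probably catches small cells within its fibres, whatever its label says. Our map would read low, and perhaps unevenly, if accumulated silt changes retention.

How coarse must we go? That has to be learned by measurement. At 20 µm, even a pleated cartridge can lose about a third of these cells. At 35 µm, pleated polypropylene returns over 90%, like the membrane. Start there, remembering that few products have been tried. Send diluted culture through the whole rig, in replicate, and count what goes in and comes out. Keep the cartridge if it matches the membrane's recovery, and verify it with 500 litres from each end of the transect.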